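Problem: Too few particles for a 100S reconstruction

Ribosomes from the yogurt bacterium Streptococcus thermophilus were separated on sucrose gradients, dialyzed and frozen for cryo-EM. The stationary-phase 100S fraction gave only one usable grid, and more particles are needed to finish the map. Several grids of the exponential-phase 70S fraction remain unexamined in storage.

The usual response is to grow more stationary cells, which overlooks dimers that may be sitting on the stored grids. In species with long-form hibernation promoting factor (HPF), a 70S ribosome can carry an HPF dimer and probably gains a partner after the peak is collected.

Screen the 70S grids before repeating the preparation. Count pairs (D) and singles (M) by eye, and use 2D/(2D+M) to estimate the share of imaged ribosomes in dimers. The yield may be substantial, but it is poorly documented across organisms and protocols.

If pairs are plentiful, collect data. Compare automatic picks with your annotations, and switch to manual selection if picks are off center or monomers persist through classification. Verify a recurring 30S–30S contact, allowing the partners to swivel. Classify old and new dimers together with source tags, and merge them if both sources spread across the classes. Finish with a soft mask on one ribosome or subunit, because extra particles alone will not overcome flexibility.

Use an HPF-null strain for any control that must lack dimers.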